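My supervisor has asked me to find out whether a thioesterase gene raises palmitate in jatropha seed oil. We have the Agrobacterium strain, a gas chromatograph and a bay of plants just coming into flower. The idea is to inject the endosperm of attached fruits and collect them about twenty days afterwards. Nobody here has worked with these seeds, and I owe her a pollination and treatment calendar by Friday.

The calendar hangs on how old a seed must be to survive my needle. In castor, injecting at 20–30 days after pollination loses virtually everything before a 20-day harvest. The workable age there is about 40 days, at maximum oil synthesis, and even with dilute bacteria and a pressure-release hole, 50–60% abort. Starting as early as possible could therefore leave me nothing to measure.

I cannot assume jatropha keeps castor's dates, so I need a pilot. I will tag flowers, dissect fruits at intervals to locate rapid oil filling, and inject batches just before, during and just after it. I must follow each for all twenty days, because seeds still present on day five may yet abort.

Then I will take the earliest age that leaves enough expressing survivors. Waiting longer only shrinks the share of oil my gene can affect.

For the main run, fruits to inject will equal fruits wanted ÷ (fraction surviving × fraction of survivors expressing). Empty-vector fruits get injected at that same age, and I will compare abortion alongside palmitate.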